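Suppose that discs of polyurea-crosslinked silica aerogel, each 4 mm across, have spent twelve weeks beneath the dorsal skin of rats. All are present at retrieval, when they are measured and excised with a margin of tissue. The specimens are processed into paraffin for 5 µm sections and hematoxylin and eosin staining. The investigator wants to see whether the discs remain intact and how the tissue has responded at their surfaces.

The final image contains whatever was retrieved, minus whatever preparation removed. We can therefore derive the procedure by following the disc through each stage.

The aerogel survives processing, so paraffin is acceptable. It can be sectioned, although its hardness calls for spare cuts. Once the wax is dissolved, however, the slice depends on adhesion to the slide. On poly-L-lysine, silane or Superfrost, tissue stays while aerogel readily departs early in staining, sometimes taking surface cells along.

An intact disc can thus yield an empty outline resembling resorption or a cyst. Because the outline alone cannot distinguish these, the loss must be prevented at mounting. Collect the sections on egg albumin-coated glass, which can keep the aerogel attached through staining and coverslipping.

That choice rests on sparse evidence, but the same reasoning supplies a check. View a trial section before dewaxing and when finished. A disc already missing suggests cutting or transfer loss, while one that disappears afterward failed to adhere. Stain the batch only once the disc stays, and never count emptiness alone as degradation.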